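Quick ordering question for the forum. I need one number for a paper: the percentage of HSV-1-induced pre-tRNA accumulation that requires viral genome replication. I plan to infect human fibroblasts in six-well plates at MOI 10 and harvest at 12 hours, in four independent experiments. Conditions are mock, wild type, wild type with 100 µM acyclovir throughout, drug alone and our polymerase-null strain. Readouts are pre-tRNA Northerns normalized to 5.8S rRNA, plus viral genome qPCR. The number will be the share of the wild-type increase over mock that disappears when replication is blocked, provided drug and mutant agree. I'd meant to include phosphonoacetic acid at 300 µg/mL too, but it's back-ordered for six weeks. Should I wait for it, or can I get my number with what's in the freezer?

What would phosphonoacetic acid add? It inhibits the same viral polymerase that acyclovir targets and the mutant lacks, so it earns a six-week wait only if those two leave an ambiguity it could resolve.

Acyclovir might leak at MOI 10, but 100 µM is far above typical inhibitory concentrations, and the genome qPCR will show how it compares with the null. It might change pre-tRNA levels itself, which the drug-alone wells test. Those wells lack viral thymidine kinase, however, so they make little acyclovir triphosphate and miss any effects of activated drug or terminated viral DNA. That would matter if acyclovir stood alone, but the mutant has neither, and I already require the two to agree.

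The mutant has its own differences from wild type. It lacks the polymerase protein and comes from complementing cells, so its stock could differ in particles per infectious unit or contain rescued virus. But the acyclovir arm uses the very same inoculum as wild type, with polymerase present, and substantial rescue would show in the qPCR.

Agreement would therefore convince me that the effect comes from stopping the polymerase. The word "requires" claims more, namely that this share of the response cannot occur without replication. A single nonreplicating infection with full induction would refute that, and this panel gives it little chance to appear, because every block also deprives the cell of the RNA that new genomes would have produced. A further polymerase inhibitor would do the same.

Whether such a counterexample exists is beyond deduction, but limited experimental evidence indicates that it does. ICP4-deficient HSV-1 fails to replicate, transcribes its immediate-early genes heavily and raises pre-tRNA in fibroblasts much as wild type does. Polymerase blocks abolish the rise, possibly because they leave so little viral RNA, although that cause isn't established.

So neither the freezer panel nor the six-week wait gives the number as worded. Skip phosphonoacetic acid and obtain an established ICP4 mutant to run beside the other conditions, at MOI 10 for 12 hours in all four experiments. Verify that its genomes stay at input level, and measure viral RNA against spike-ins in each arm. If it induces normally, write that replication is dispensable for the response in these cells, though it may contribute during normal infection.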